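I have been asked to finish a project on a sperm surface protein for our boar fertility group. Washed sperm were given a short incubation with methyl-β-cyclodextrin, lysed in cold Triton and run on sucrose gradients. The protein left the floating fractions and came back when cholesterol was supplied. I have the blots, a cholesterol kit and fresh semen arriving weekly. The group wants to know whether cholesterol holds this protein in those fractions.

My first need is to learn what left the membranes. Cyclodextrin can take phosphatidylcholine and sphingolipids while bulk cholesterol looks steady, and extra cholesterol might restore order anyway. Neither my kit nor the rescue would reveal that. Findings differ between labs, so I must check these sperm directly.

I'll split three independent collections into vehicle, treated, add-back and time-matched recovery samples. After washing, disruption and removal of nuclei, I'll pellet membranes without detergent at 100,000 × g for an hour. I'll measure protein and cholesterol, then send chloroform-methanol extracts for mass spectrometry of the other two classes. Each loss is 1 − treated/vehicle, using amounts per milligram of protein.

I'll run gradients even if cholesterol holds steady, and blot total target and flotillin to check for protein loss.

If cholesterol alone falls, and add-back returns both it and flotation to baseline, I can support the group's explanation. Otherwise I'll write "cyclodextrin-sensitive and reversed by cholesterol loading". Establishing cholesterol's role will also take an independent way of lowering it.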